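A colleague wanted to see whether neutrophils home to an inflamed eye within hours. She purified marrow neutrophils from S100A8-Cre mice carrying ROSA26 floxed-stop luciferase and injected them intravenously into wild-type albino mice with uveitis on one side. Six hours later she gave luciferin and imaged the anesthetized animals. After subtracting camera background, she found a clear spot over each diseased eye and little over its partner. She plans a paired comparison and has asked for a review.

The recipients are wild type, so the transferred cells are the only source of luciferase in these animals. Their own eyelids, ears and snouts cannot express the reporter.

That matters because S100A8-Cre can be a poor choice for live eye imaging when the imaged mouse carries the reporter itself. Exposed skin then glows even before induction and may obscure an eye rich in neutrophils. In those animals, one would favor LysM-Cre and divide the difference between eyes by the flux from head fur at each session.

Here there is no host reporter background to overcome, and the contrast is already visible in the intact mouse. Her donor line suits the question, and her analysis should go ahead as planned. She should use equally sized regions over both eyes, keep the interval after luciferin constant, subtract camera background and compare eyes within each recipient. Dividing by nearly dark fur would only add noise. She can report preferential accumulation of donor cells in the inflamed eye region, expressed as relative flux.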